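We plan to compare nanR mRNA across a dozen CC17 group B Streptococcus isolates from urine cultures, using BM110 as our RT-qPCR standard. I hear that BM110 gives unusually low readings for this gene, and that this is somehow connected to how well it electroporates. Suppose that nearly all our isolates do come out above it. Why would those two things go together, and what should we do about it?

They go together because one restriction-modification system, SagCOH1II, controls both. It blocks incoming DNA that lacks its methylation, so carriers transform roughly a thousand times less efficiently with plasmid from E. coli. It also methylates a chromosomal site just ahead of the nanR start codon, and this raises nanR mRNA. How the methyl mark produces that rise is still unsettled, but the system's responsibility is clear: COH1 with SagCOH1II deleted expresses nanR as BM110 does.

BM110 naturally lacks the system, while about nine in ten CC17 isolates have it. Choosing that strain for easy electroporation therefore also means choosing a low nanR baseline, and you should expect most of your dozen to exceed it.

This is no reason to distrust BM110 for every transcript. In plain broth, removing the system from COH1 alters just nanR and a gene within the system's own operon. You happen to be studying the gene for which it matters.

I would set up the comparison like this.

1. Obtain COH1 and use it as the positive control in a SagCOH1II PCR on all twelve isolates and your BM110 stock.
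2. Incubate genomic DNA from each with Cfr13I at 37°C for 1 h. The enzyme fragments BM110 DNA and spares DNA that the system has methylated.
3. Grow all strains under the conditions you care about, and collect RNA at the same OD600.
4. Normalize nanR to gyrA in each sample, then divide by the normalized COH1 value.
5. Compare the isolates that have the active system with those that lack it before interpreting differences between individual isolates.

Adopt COH1 as your CC17 standard, and present BM110 as a member of the lineage's noncarrier minority.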